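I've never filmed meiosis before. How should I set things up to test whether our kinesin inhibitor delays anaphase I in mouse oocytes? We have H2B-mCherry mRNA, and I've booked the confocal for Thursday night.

Film inhibitor and vehicle oocytes side by side, and measure each one's time from germinal vesicle breakdown (GVBD) to chromosome separation. Controls usually take about 8 to 11 hours, depending on strain, so record for 16 to 18 to distinguish delay from arrest.

Prime three or four females with 5 IU PMSG on Tuesday, 44 to 48 hours before collection. On Thursday morning, collect fully grown oocytes into warm M2 with 2.5 µM milrinone and strip the cumulus. Inject 5 to 10 pl of mRNA at roughly 100 ng/µl, then allow three hours for expression. Get help with injections if they're new to you, and aim for 20 to 30 survivors per group.

Wash out the milrinone through five drops around 5 pm, and keep oocytes that undergo GVBD within 90 minutes, noting the times. Then randomise them to inhibitor or matched DMSO, at 0.1% or less. Use separate glass-bottomed chambers of M2 at a measured 37°C. Oil prevents evaporation but absorbs hydrophobic drugs, so for those use larger volumes in humidified, oil-free wells.

With a 20x or 40x water objective, take 561 nm and transmitted light stacks every 10 minutes, in 3 µm steps. Cover the whole oocyte, because the chromosomes migrate to the cortex, and use the lowest power that shows them. Watch the first few frames for drift before leaving.

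Keep some injected oocytes from both groups unimaged too, because the inhibitor could make oocytes sensitive to imaging that controls tolerate. Score polar bodies in all four groups about 11 hours after GVBD, if you can, to catch a delay, and again at the end, confirming segregation with chromosome spreads. Around 80% of controls should extrude a polar body. If only the filmed ones fall short, or the inhibitor's effect is consistently larger with filming, reduce the light and recheck the temperature before attributing it all to the drug.

Plot cumulative anaphase entry, retaining oocytes that never divide, and repeat on three separate days. If you see a delay, rescue with about 0.5 µM reversine would implicate the spindle checkpoint, while adding your inhibitor six hours after GVBD helps bypass early spindle assembly effects. Should Thursday's injections fail, polar body timing in transmitted light will still give you a useful first answer.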